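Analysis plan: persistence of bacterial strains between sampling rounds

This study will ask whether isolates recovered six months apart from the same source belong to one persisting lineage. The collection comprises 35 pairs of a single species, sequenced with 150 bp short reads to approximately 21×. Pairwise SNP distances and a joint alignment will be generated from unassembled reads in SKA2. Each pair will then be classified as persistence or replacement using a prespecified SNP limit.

A quick run on default settings could misclassify replacement by a close relative as persistence. Near 20×, genuine k-mers often fail the default minimum count of 5, so distances shrink and the joint alignment may retain under half of its true SNPs.

The count threshold will therefore be set from the data before any pair is classified. We will run `ska cov` at k=31 across the depth range, including the lowest, and inspect the fitted histograms. For sensitivity, we will use the trough between erroneous and genuine k-mers, anticipated to be about 3, as `--min-count` in `ska build`.

Split k-mer totals from `ska nk` will be compared with genome size to flag dropout if low, or errors and contamination if high. Distances, missing sites and classifications will be tabulated at the selected threshold and its neighbours. Unstable pairs will be resequenced or verified by read mapping, and no correction factor will be applied.

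We will report depths and the threshold. Interpretation will allow for roughly 10% undetected SNPs and a rare false call.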